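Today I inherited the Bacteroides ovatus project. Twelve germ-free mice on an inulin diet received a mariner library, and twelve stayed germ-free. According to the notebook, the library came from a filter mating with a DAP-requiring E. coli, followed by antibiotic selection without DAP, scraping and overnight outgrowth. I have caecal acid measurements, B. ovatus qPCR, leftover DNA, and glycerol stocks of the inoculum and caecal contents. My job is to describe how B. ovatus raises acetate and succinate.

Before I name B. ovatus as the cause, I need to know whether the E. coli came along. It carried the resistance gene, so DAP starvation may have been the only barrier, and scraping would have gathered any survivors. I have no good figure for how often that happens. However, E. coli that can grow in a germ-free gut often reaches around a billion cells per gram, and neither our qPCR nor the germ-free group would expose it.

1. I will plate the outgrown inoculum aerobically, with and without DAP. Growth that needs DAP suggests donor, while growth without it suggests an escapee or another contaminant. If N plated library cells yield nothing, the 95% upper limit on the culturable donor fraction is about 3/N.

2. If I find donor, the library needs an independent counterselection that B. ovatus tolerates, followed by fresh checks of purity and insertion diversity.

3. Most importantly, I will test the mice even if the plates are clean, since a few cells could have expanded. The leftover DNA will go for shotgun profiling, or E. coli qPCR at minimum, with germ-free samples, extraction blanks and a donor-spiked control. Positives need donor-specific markers and culture, because dead cells also leave DNA.

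4. For loads, I will divide each species' reads by its genome size, rescale those values to sum to one, and multiply by total cells per gram from flow cytometry.

5. Finding only B. ovatus lets me report monocolonisation with a detection limit. Finding donor means reporting a mixed exposure with both loads. If the samples prove unusable, I will write "animals given the library" and state that carryover was not ruled out.

E. coli makes both acetate and succinate. If it is present, I will plot each against its load, although a flat relationship would not clear it. The more convincing test would be to reproduce the increases with pure wild-type B. ovatus or a verified donor-free pool.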